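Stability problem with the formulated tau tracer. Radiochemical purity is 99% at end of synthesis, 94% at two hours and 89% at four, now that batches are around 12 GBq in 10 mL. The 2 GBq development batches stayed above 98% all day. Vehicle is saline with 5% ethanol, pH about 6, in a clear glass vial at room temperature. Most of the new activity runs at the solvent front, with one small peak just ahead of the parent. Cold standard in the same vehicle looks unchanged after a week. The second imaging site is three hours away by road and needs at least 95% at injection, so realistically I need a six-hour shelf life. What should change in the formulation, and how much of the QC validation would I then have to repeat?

Add sodium ascorbate at 5 mg/mL. This is almost certainly radiolysis, given the dependence on activity concentration and the stable cold standard, and the solvent-front activity is probably fluoride. Use fresh, injectable-grade ascorbate and have it in the receiving vial before the product arrives. I'd also raise ethanol to about 8%, which adds protection while leaving room under the usual 10% limit.

Before validating, split one full-strength batch into your current vehicle, ascorbate alone, ascorbate with extra ethanol, and that last combination at half the activity concentration. Use concentrated additives for the undiluted arms so they stay near 1.2 GBq/mL. Test at 0, 2, 4, 6 and 8 hours, aiming for at least 97% at six. Include radio-TLC, because fluoride can stick to HPLC columns and flatter the purity.

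If ascorbate falls short, dilute to 20 to 30 mL, checking that the injection volume still works when only a tenth of the activity remains at six hours. Dilution alone would need about 60 mL to match your development batches. If the small peak near the parent persists, try an amber vial, since some tau tracers photoisomerize.

Expect a partial revalidation under change control. That normally means three consecutive batches at maximum activity and concentration, with full release testing and stability through expiry, including inverted vials and transport temperatures. Recheck HPLC specificity, recovery and quantitation limits in the new vehicle, since ascorbate gives a large early UV peak, and confirm that TLC still separates fluoride and your GC range covers the ethanol. Repeat endotoxin interference, sterility method suitability, and filter compatibility and bubble point. Verify any Kryptofix or tetrabutylammonium spot test with spiked product, because ascorbate can cause false negatives with iodine-based stains.

Radionuclidic identity and purity methods should carry over with a written justification. Agree the scope with QA first, including any regulatory amendment, and send one validation batch on the real road journey to cover shipping at the same time.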